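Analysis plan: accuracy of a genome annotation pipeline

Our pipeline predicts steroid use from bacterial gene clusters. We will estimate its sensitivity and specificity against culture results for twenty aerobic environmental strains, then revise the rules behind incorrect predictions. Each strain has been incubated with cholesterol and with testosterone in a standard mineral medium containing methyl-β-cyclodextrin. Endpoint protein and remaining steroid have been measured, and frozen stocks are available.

The culture negatives must be verified before they serve as reference answers. Cyclodextrin suits some strain–steroid pairs, while others need tyloxapol or work without a carrier. A single recipe can therefore make a correct prediction look wrong. Neither water solubility nor growth on the other steroid identifies the affected pairs.

1. We will establish carrier levels that each strain tolerates on a known substrate, starting from 0.5–1.5% methyl-β-cyclodextrin and 0.05–0.5% tyloxapol. Steroids will be supplied at 0.5–1 mM.

2. Every negative pair will be repeated both without carrier and with tyloxapol. This step has first call on resources. It includes pairs predicted to be negative, since strains can use steroids for which they lack the dedicated cluster.

3. Each condition will have an inoculated steroid-free control and an uninoculated steroid control. Subtracting steroid-free protein from test protein will give net growth. Whole-culture extracts will be examined for metabolites, and removal calculated as 1 − (test steroid ÷ uninoculated steroid).

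4. Pairs that remain negative will receive an additional substrate supporting that strain, under all three delivery conditions. Some removal requires both a supplement and a carrier.

5. Outcomes will be recorded, with their conditions, as growth on steroid alone, complete removal without demonstrated growth on it, transformation to accumulating metabolites, or not detected. Sole-carbon use will require net growth and removal together in unsupplemented medium. One reproducibly positive condition will suffice, and we will not average across carriers.

6. We will then calculate sensitivity as the share of culture positives predicted positive, and specificity as the share of culture negatives predicted negative, separately for growth and for any metabolism.

Knowledge of carrier requirements rests on few strains, with the known cases among actinobacteria. We will therefore count our own changed calls and apply no general correction factor. Persistent negatives may reflect missing enzymes, which no carrier can replace, and only at that stage will we investigate them or revise prediction rules.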